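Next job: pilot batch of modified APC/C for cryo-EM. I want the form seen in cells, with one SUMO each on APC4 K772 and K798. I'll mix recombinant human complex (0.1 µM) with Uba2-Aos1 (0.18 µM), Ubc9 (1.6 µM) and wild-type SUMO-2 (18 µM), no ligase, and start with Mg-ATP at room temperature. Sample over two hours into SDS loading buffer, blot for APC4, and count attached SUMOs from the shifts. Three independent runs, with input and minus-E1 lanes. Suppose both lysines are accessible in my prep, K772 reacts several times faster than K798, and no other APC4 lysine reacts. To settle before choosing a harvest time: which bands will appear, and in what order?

Let's start with what the blot sees, which is APC4 carrying extra mass. Each SUMO adds about 11 kDa, usually appearing as roughly 15–20 kDa, and the shift doesn't reliably tell us where it sits. With two accessible sites, we lose unmodified APC4, pass through a single conjugate and accumulate the double.

What else could land at that second position? Wild-type SUMO-2 has an acceptor at K11, and Ubc9 can build chains without a ligase, so a two-SUMO chain on K772 could mimic our product. The minus-E1 lane would not distinguish them. To dominate, though, chain extension would have to rival modification of K798. We have an accessible natural acceptor there, whereas unassisted chain building is generally inefficient. Free SUMO also outnumbers our APC4 sites about ninety to one, so most chain formation should occur on free SUMO, invisible on this blot. Some of those chains could be transferred to APC4, but monomer should remain the main donor early on. We therefore expect chains to be a minor, late product.

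Now let's imagine that K798 never reacted. We would expect the single conjugate to persist, with a progressively fainter ladder above it. Filling two sites looks different, because the single band drains into a strong double band and the pattern largely stops there.

So we should see unmodified APC4 fade first, then a +1 band rise, mostly modified at K772, and then that band decline as +2 builds, mostly with one SUMO on each lysine. Faint +3 or higher bands may appear late and would indicate chains. The input and minus-E1 lanes should stay unshifted. The relative rates don't tell us whether conversion will finish within two hours, so we harvest when +2 levels off and before higher bands become appreciable, extending the time course if +1 is still draining.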